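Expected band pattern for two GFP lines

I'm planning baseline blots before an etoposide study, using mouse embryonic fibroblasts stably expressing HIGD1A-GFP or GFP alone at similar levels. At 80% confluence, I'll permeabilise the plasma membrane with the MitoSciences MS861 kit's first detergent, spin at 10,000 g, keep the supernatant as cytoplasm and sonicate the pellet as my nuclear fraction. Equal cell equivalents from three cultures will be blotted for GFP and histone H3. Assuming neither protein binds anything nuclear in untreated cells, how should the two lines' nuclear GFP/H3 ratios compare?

The HIGD1A-GFP line should have a much higher GFP/H3 ratio than the GFP line, even with no nuclear binding, because your nuclear fraction will also contain the mitochondria.

The first detergent opens the plasma membrane while leaving mitochondria largely intact. Free GFP, at about 27 kDa, escapes into the supernatant, and most of the GFP inside the nucleus diffuses out through the nuclear pores and follows it. That line should give a strong cytoplasmic band and only a faint pellet band. HIGD1A-GFP, at roughly 37 kDa, is anchored in the inner mitochondrial membrane, provided that it targets normally, and goes wherever the mitochondria go.

Could enough mitochondria reach the pellet to matter? A little carryover might be tolerable, but nothing in this procedure separates them from nuclei. Most stay inside the permeabilised cells, and 10,000 g is enough to sediment those that escape. Nearly all the fusion protein should therefore appear in the pellet, with little in the cytoplasm. H3 will be similar in both pellets, so normalising to it preserves the difference. It confirms that nuclei are present without telling you what came with them, and all three cultures will reproduce the same misleading pattern.

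Before the etoposide study, add the kit's second detergent step to extract mitochondrial proteins, spin again, and keep that supernatant as the mitochondrial fraction. Wash and sonicate the remaining pellet as nuclei. Blot all three fractions for GFP, H3, a cytosolic marker and an integral inner membrane protein such as a complex IV subunit, which will show whether membranes like those holding HIGD1A were removed. Repeat those checks in treated cells, since damage can alter extraction, and confirm any nuclear signal by confocal imaging. With clean separation, both untreated lines should have low nuclear GFP/H3 ratios.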